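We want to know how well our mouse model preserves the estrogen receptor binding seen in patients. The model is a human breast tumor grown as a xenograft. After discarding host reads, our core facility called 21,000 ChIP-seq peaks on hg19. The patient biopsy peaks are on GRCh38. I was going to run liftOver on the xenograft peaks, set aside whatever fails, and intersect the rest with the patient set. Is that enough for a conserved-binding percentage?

A chain file can transfer only the regions that its alignment pipeline matched. Between genomes as diverged as human and mouse, pipelines miss substantially different regions, so a peak should be called non-alignable only after an independent multispecies alignment also fails. Your tumor grew in a mouse, but its peaks are on hg19 and your destination is GRCh38. Those are two versions of the human genome, so that difficulty does not arise and your plan is enough.

Run liftOver with the standard hg19-to-hg38 chain and the default minMatch of 0.95. Nearly all peaks should convert. Record how many do not, and describe them as unconverted between assemblies. If many fail, check the chain direction and chromosome naming.

Next, intersect the converted peaks with the biopsy peaks. Divide the number that overlap a biopsy peak by the number converted, multiply by 100, and state your overlap rule. I would call the result "binding shared with patient tumors," since "conserved" could suggest an evolutionary comparison.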